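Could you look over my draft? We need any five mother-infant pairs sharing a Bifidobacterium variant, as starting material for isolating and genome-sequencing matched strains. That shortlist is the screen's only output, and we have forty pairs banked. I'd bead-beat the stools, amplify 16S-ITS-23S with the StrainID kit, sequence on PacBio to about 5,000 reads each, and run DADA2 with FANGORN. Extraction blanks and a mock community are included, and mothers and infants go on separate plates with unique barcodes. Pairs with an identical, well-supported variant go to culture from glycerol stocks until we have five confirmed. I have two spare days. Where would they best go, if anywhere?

The Bifidobacterium DNA has to get out of the cells first, and their tough walls are the obvious place to lose it. Bead-beating deals with that. It also shears DNA, but the StrainID amplicon is only about 2.5 kb, which ordinary extracts should support, and a general failure of long amplification would show in your mock community.

The larger loss comes at sequencing, mostly on the maternal side. A strain making up 1% of a mother's amplicons gets about fifty reads, whereas one at 0.05% gets two or three and may vanish in DADA2, which needs repeated error-free copies. You will therefore probably miss some real sharing. That would matter for a transmission rate, but you need any five pairs out of forty, and the strains abundant enough to detect are also the ones you have the best chance of isolating. Five is not guaranteed, though the screen itself will tell you the yield sooner than a pilot would.

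Reads could also end up in the wrong sample. Infant stool can be so rich in Bifidobacterium that a little carryover into the mother's well would mimic sharing, but separate plates and unique barcodes close the main routes, and the blanks would reveal contaminated reagents. Further along, one genome may split into several variants because its ribosomal operons differ, which still leaves a match to find. Conversely, different strains may collapse into one variant, but sequencing the isolates will distinguish them. FANGORN only has to get the genus right, since you match on the sequences themselves.

That leaves the cells, some of which will have died in the freezer or will be outgrown on the plate. You have glycerol stocks and will keep culturing until five pairs are confirmed, so a failed recovery or a false match costs one candidate and cannot slip into the final set.

I don't see anything those two days would buy that could change your next step. Run the draft as written and start two days earlier.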